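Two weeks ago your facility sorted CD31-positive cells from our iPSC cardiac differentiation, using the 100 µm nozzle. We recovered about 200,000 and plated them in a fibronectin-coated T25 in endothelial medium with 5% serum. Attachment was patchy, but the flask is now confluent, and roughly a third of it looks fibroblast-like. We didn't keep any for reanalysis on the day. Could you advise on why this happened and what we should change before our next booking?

Most likely, a few stromal cells came through the sort and outgrew the endothelium. Your 200,000 cells gave only 8,000 per cm² before attachment losses, which favours fibroblasts, especially in serum. Some endothelial cells may also have turned mesenchymal, and without reanalysis we can't confirm the starting purity.

Stain a replated sample for VE-cadherin and SM22. Separate populations suggest overgrowth, while double-positive cells suggest transition. CD144 beads or a re-sort may rescue this flask.

Next time, keep the nozzle, add CD144 and a viability dye, and ask us for purity mode, strict singlet gates and immediate reanalysis. Collect into complete medium and plate the same yield in one well of a 12-well plate, with 10 µM Y-27632 overnight. If you see transition, add 10 µM SB431542 during expansion.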